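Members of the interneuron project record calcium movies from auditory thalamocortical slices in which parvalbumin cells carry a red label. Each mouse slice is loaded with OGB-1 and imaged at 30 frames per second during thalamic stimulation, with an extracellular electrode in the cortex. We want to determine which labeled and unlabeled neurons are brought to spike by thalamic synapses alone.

Recurrent network bursts, called UP states, often ignite at lower currents than short-latency spikes in these slices. Weak stimulation therefore misses direct targets, while strong stimulation buries them among burst participants.

1. Frame the peak early layer 4 response, then move the electrode to layer 5, where prolonged multiunit discharge reveals bursts.
2. Establish a current that evokes bursts on consecutive trials in standard ACSF (four pulses, 40 Hz), so that the drive is strong.
3. Quiet the network with high-divalent ACSF containing 4 mM CaCl₂, 4.2 mM MgCl₂ and neither phosphate nor sulfate.
4. Continue only if that current now leaves the early field potential intact without bursts, since the input must be preserved. If bursting persists, lower the current and revisit both solutions.
5. Map in high divalents, averaging nine or more burst-free trials because single-spike signals are small. Score ΔF/F above three baseline standard deviations across roughly 130 ms.
6. Restore standard ACSF to exclude rundown.
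7. Patch a subset at several currents. This tests monosynaptic timing and the threshold order, for which evidence is limited. High divalents may also silence some true targets.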